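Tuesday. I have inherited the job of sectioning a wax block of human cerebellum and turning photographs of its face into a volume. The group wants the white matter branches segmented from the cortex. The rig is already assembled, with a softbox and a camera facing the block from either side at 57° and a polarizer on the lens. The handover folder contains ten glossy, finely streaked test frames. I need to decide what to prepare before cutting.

Those streaks make me suspect that the rig sits exactly on the Brewster reflection, which shows blade tracks well and anatomy poorly. I still need surface selectivity, so the camera and polarizer stay put. I'll nudge the softbox up a few degrees, angle it downward, and compare positions without cutting again. I have no validated offset to copy. I want distinct branches, and if folia start ghosting through from below, I've overshot. Leftover streaks are acceptable. Once the light is locked, I'll identify white matter from its branching shape, since the brightness order may have inverted.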